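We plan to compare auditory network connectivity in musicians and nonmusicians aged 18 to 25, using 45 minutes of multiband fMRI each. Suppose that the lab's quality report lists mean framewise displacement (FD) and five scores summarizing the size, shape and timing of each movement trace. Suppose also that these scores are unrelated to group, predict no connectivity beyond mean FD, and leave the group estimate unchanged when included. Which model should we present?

The choice follows from how the data arise. Head movement produces one displacement per frame, and averaging discards their order and spread. In young adults, magnitude consequently leaves about half the variance across FD features undescribed. About five principal components of standardized distributional, spectral and persistence features recover nearly all of it.

Let C be connectivity, G group, M mean FD and Z the component scores:

C = a + bG + cM + Σ dₖZₖ + error.

Each score can itself be regressed on group and mean FD:

Zₖ = uₖ + gₖG + hₖM + residual.

Substituting shows that omitting the scores changes the group coefficient from b to b + Σ dₖgₖ. A shift therefore requires a score that both differs by group and predicts connectivity, beyond mean FD. Equal average motion alone would leave that possibility open.

Here neither link appears, and the unchanged estimate shows directly that the sum is negligible. Present the usual model with mean FD as its only motion covariate, and report the matching expanded estimate beside it.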